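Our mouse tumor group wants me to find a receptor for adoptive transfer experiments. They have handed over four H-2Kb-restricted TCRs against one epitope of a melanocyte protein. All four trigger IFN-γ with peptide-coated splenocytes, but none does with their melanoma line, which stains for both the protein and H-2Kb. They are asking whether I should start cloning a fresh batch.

Before recloning, I need a target known to present this epitope, and staining doesn't establish that. HBV envelope TCRs can miss one antigen-positive line and recognize others, although whether that applies here needs testing.

I'll overexpress the complete protein in both the melanoma and an unrelated H-2Kb-positive line, then compare cytokine release and killing against the original tumor and antigen-negative versions. Once any receptor responds specifically, that target can judge the other three. Any winner must still recognize the tumor we eventually use for transfer.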